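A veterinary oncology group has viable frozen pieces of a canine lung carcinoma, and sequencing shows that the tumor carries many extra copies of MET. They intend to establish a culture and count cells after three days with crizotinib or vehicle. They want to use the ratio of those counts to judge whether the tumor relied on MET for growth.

Consider what produces that ratio. If controls complete d doublings and the drug prevents a fraction f of them without killing cells, then:

treated count/control count = 2^(−fd).

Complete arrest gives one quarter when d is two, but gives one when d is zero. A fully effective drug can therefore look inactive.

Next consider what sets d. Amplification supplies extra receptors, which may still require hepatocyte growth factor (HGF). Stroma can provide it in the animal, while serum, EGF and insulin may not replace it in culture.

It follows that the group should supply HGF from the first plating, starting at 250 ng/mL, and keep a smaller culture without it. They should track MET copy number against the tumor, bank cells, and then titrate downward.

For the assay, they should test vehicle and 500 nM crizotinib, each with and without HGF, alongside non-amplified cells. They should compare log2(final count/starting count) within each HGF level and verify inhibition by blotting for phospho-MET.

The supporting mouse evidence is limited and laboratories disagree, so these paired cultures must establish whether the canine cells need ligand.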